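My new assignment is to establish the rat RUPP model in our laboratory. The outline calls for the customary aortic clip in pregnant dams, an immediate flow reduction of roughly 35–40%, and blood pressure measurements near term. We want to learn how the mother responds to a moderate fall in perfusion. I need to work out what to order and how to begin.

I cannot assume that customary means moderate. Those gaps are 0.20–0.23 mm, and even 0.23 mm silver clips initially cut aortic flow by around 85% in anesthetized day 14 Sprague-Dawley dams with ovarian clips. If uteroplacental restriction alone would do, I could spare the hindquarters by clipping only the paired uterine and ovarian arteries at 0.10 mm. Since I have an aortic target, I will try about 0.43 mm, a surgeons' rule of thumb, tune the gap with a flow probe, and check whether the dams still become hypertensive.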